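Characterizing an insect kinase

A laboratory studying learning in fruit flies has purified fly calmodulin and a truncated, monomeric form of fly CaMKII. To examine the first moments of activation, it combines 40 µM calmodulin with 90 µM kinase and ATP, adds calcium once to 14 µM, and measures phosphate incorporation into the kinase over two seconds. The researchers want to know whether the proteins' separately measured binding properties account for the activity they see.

Calmodulin's two lobes handle calcium on different timescales. The N-lobe captures and releases ions quickly, whereas the C-lobe fills slowly and holds on. When sites outnumber ions, few molecules have both lobes full, and those that do have mostly finished loading after binding kinase.

An equilibrium calculation of the four-ion form can consequently predict around a hundred times too much autophosphorylation, making a healthy enzyme look defective. Permitting only that form to bind lowers output severalfold, which is far too little to compensate.

Instead, arrange calmodulin on a three-by-three grid of lobe occupancies and duplicate the grid for kinase complexes. Connect the states with reversible mass-action reactions, subtract bound calcium from the free pool, and require both routes around each binding cycle to give the same overall affinity. Add subunit pairing and phosphorylation, starting from 1 per second for four ions and a tenth to a twentieth of that for one filled lobe. Integrate over two seconds, checking that four-ion species total at most 3.5 µM.

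The error factors are unvalidated model estimates, so recompute them with the fly constants.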